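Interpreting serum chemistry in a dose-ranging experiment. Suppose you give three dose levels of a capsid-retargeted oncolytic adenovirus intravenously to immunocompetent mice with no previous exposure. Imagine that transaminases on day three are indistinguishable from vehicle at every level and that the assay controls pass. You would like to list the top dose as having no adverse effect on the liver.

The usual response is to accept the top dose, but a day-three sample cannot distinguish an unharmed liver from one whose enzymes have already fallen. In naive BALB/c mice, Δ24 vectors with RGD, 5/3 or 5/35 capsids raise enzymes at 12 hours and can leave normal values by 48–72 hours.

The favoured explanation is that capsid killing of Kupffer cells supplies part of the rise, although finding raised ALT with those cells intact should turn you towards another cause for your vector, such as direct hepatocyte effects.

To settle the dose, proceed as follows.

1. Use a small cohort of fresh mice, with humane endpoints written down. Do not reinject the original animals: a second Ad5-RGD dose after 3 or 14 days produces no 12-hour transaminase rise.
2. Log physical particles with infectious units, because infectivity alone does not tell you the capsid load.
3. Check for prostration, lethargy and bluish extremities 10–30 minutes after injection, and maintain observation for three days.
4. Collect blood from every dose group and vehicle at about 12 hours.
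5. Collect again at 48–72 hours. Other vector and strain combinations produce late, sometimes severe injury, driven in C57BL/6 mice by viral gene expression in the liver. Experience of this phase differs between labs, so confirm it under your conditions.
6. Compare ALT and AST with vehicle at each time. LDH can round out the panel, but normal LDH does not exclude Kupffer cell death. Liver flow cytometry in additional mice at 12 hours is one direct check.
7. Respond to high late values with histology and closer monitoring, or a smaller dose. When rises prove to be early only, make comparisons at 12 hours and keep the later safety bleed.

Limit the conclusion to mice, which support human adenovirus replication poorly. Withhold the no-effect label from any dose that raises enzymes at either time.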